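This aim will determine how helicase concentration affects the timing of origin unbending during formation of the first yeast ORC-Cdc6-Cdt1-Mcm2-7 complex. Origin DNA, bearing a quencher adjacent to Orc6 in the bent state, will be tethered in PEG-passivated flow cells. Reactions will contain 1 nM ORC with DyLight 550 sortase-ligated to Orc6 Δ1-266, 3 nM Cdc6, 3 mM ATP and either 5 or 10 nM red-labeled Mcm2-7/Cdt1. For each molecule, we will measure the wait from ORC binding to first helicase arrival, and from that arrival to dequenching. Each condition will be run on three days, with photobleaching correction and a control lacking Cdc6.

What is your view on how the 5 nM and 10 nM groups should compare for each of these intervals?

Let's follow one DNA through the reaction. ORC binds and bends it, bringing the quencher to the dye. Cdc6 joins, Mcm2-7/Cdt1 arrives from solution, and the DNA straightens as it enters the helicase channel, restoring the green signal.

We should first ask whether the shortened Orc6 can get us that far. Removing 266 residues sounds severe, but it retains the C-terminal region that binds the rest of ORC and contacts the bent DNA. The missing N-terminal region matters chiefly later, when ORC engages the other face of the first helicase to recruit the second. First recruitment depends mainly on contacts with Orc1-5 and Cdc6. We would expect poor double-hexamer formation, but both of our intervals finish before that defect matters.

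Next we ask which molecules reach our first average. The wait includes Cdc6 binding, which extra helicase cannot accelerate, and we lose ORC molecules that dissociate before recruitment. Both effects can compress the observed difference below twofold. They would erase it only if Cdc6 binding or ORC loss dominated the timing, whereas at these low helicase concentrations we expect arrival to account for a substantial share. Keeping unsuccessful ORC visits in a competing-risks analysis handles the losses, and the control without Cdc6 shows the background of unproductive arrivals.

Once the helicase has arrived, unbending is a rearrangement within the bound complex. No second helicase is needed, so the free concentration has no evident route into that rate.

We should therefore see a shorter wait from ORC binding to first helicase arrival at 10 nM, approaching half the 5 nM value if helicase encounter is limiting. The interval from arrival to dequenching should have essentially the same distribution in both groups.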